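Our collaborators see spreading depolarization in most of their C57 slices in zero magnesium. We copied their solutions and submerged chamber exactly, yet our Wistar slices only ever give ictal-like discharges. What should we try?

I'd first try mice, because species is the likeliest explanation. In zero magnesium, submerged rat hippocampal slices tend to give ictal-like discharges with little or no spreading depolarization (SD), even under conditions where mouse slices give it readily. Your discharges show that the magnesium washout works.

The reason for the difference is unsettled and strain may matter, so run a few C57 mice on your rig, interleaved with your rats and using the same solutions. If only the mice give SD, the difference lies in the animals. If neither does, look at your slicing and rig, ideally by watching your collaborators do a preparation.

Meanwhile, check that you can detect SD. Puff 1 M KCl about 500 µm from a DC-coupled electrode and look for a negative shift lasting tens of seconds, followed by minutes of suppressed activity. Suppression without the shift suggests that a high-pass filter is hiding it.

If you need spontaneous SD in rats, an interface chamber usually makes it easier to obtain. If you mainly need propagation or drug effects, use KCl-evoked SD, which also gives you control over timing.

For spontaneous SD in your present chamber, work through these changes, though I wouldn't spend long on them with rats.

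1. Raise bath potassium to 5 mM, then 6.5 and 8 mM if needed, allowing 20 to 30 minutes at each step after an hour in zero magnesium.
2. Measure temperature beside the slice and aim for 34 to 35°C, or 32°C if the slices deteriorate. The tissue can be several degrees cooler than the heater reading.
3. Match their flow rate and fluid depth. About 5 to 7 ml/min, passing both above and below the slice, favours SD in mice, probably through better oxygenation. Very slow flow risks hypoxic SD.
4. Compare age, region, slice plane and thickness. I'd start with 400 µm slices from animals aged three to four weeks, since neonatal tissue is resistant, but don't count on young rats to close the species gap.

Image transmitted light across the whole slice if you can, because SD may be occurring away from your electrode. In hippocampus, record in CA3, where it usually starts in zero magnesium.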